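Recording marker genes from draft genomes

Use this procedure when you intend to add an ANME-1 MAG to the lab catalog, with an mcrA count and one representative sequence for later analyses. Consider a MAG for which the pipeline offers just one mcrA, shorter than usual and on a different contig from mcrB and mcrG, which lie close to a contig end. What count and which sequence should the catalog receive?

1. Compare the gene's length with the usual 1.7 kb and identify its neighbors. XerC/XerD-type integrase genes on both sides are the recurring mark of a truncated ANME-1 copy.

2. Export the nucleotides from mcrBG to the contig end and run a translated search against an intact McrA. Never substitute the protein file. In affected MAGs this region holds an mcrA fragment that the pipeline omits, apparently because the gene is cut off, so accepting the pipeline's count risks losing a copy.

3. Align both pieces to the intact sequence, because a hit alone does not distinguish one gene from two. Complementary pieces at contig ends are consistent with one. Overlap combined with different flanking genes suggests two.

4. Request long reads or PCR across the gap when a project needs a firm answer. A bin can combine close relatives, and a very short tail cannot be interpreted.

5. Enter one copy for a split gene, and withhold the count if sequence is insufficient. For overlapping pieces, enter two candidate copies and choose the fragment beside mcrBG, marked partial, to represent the operon.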